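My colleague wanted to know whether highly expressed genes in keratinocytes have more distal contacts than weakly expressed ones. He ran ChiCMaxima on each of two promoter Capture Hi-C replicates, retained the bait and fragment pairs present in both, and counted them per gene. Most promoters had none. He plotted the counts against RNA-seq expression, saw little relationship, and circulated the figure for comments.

The figure cannot yet answer his question, because the intersection probably created many of those zeros. Sparse libraries often place the same loop several fragments apart. ChiCMaxima typically repeats fewer than a tenth of its calls exactly, even in sound replicates. GOTHiC can repeat about half, but its calls may overlap active chromatin less often, so that alone is no reason to switch.

He should return to the separate lists and find each call's distance to the closest call for the same bait in the other replicate. That distribution should set the tolerance, with 20 kb as the starting value. He should keep calls supported in both replicates, count each matched loop once, and redraw the figure. The legend should give exact and tolerant agreement with denominators, and describe the counts as contacted regions, since this resolution cannot distinguish individual enhancers.

The benefit has not been uniform across labs. Before interpreting the new plot, he should overlay quantile-normalized, smoothed profiles and verify that the recovered calls lie on common peaks.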